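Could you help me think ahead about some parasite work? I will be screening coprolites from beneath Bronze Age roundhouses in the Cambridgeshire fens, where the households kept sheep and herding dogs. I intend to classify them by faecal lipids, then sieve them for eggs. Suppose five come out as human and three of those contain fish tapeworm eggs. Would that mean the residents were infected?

A human lipid signature at a prehistoric British settlement can go together with plentiful dog DNA. That may mean a dog left the dropping, though dog meat in a person's meal or contamination is also possible. Your supposed result would place the tapeworm at the site, but infection of the residents needs a host DNA check.

I would shotgun sequence the cores of all five, however human they look, at roughly 2–4 million reads to begin with. Include the sediment beside each and a blank. Compare dog and human counts across them, and inspect both sets of reads for ancient damage.

If you find damaged human DNA and little from dog, proceed with your interpretation. Dog reads that lack damage or are matched by the blank point towards contamination. Similar abundance in the sediment leaves the question open, and scant host DNA leaves you with a lipid-only attribution.

If damaged dog reads far outnumber both human reads and controls, publish both findings, describe that specimen as possibly canine and drop it from your count of human infections.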